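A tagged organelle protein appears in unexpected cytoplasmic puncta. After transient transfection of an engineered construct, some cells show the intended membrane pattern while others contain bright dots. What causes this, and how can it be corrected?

The likeliest cause is overexpression. Transient transfection delivers very different amounts of plasmid to each cell, and in the highest expressers the protein saturates its targeting machinery or binding partners, then aggregates or clusters. The correct pattern in other cells suggests that the design basically works.

To check, image a few dozen cells at identical, nonsaturating settings and compare total fluorescence with the pattern. If dots appear mainly in bright cells, use a quarter to a tenth as much construct, make up the total DNA with empty vector, and image at 16 to 24 hours. A weaker promoter such as PGK or UbC, or an inducible stable line, gives more even results.

The next candidate is a tag that sticks to itself. Even weak dimers such as EGFP can zip membranes into bright stacks or whorls, particularly in the ER. Switch to mEGFP, which carries the A206K substitution, or to HaloTag, and avoid DsRed derivatives that tend to cluster.

The dots could also be lysosomes. This is especially common with mCherry and similar red proteins, which resist acid and proteolysis and keep glowing after the rest of the fusion has been degraded. Overlap with LAMP1 or LysoTracker, increasing over time, supports this. Imaging earlier or using an acid-sensitive tag such as mEGFP reduces that signal.

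If dim cells also have dots, the tag may be obstructing targeting. Move it to the other end or an internal loop, with a flexible linker of 10 to 15 residues. Signal peptides and mitochondrial presequences must stay at the N terminus, while tail anchors and most peroxisomal import signals need a free C terminus.

For the next attempt, run a DNA titration with an organelle marker and a lysosomal stain, which separates most of these causes in one experiment. If dots persist, compare with a small epitope tag or antibody staining of the endogenous protein, since some proteins normally occupy punctate subdomains.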